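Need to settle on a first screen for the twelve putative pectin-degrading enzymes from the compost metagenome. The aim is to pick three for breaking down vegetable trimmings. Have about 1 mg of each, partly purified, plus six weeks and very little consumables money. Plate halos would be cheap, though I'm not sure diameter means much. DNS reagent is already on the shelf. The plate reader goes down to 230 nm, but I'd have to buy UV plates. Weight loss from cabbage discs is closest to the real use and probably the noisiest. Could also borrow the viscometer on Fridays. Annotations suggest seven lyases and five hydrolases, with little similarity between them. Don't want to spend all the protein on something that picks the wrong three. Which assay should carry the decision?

Let the cabbage discs carry the decision. Replication can fix their noise, whereas halos, DNS and viscosity on purified pectin can reproducibly favour enzymes that barely touch tissue.

1. Spend about 50 µg of each on DNS assays with pectin and polygalacturonate from pH 4 to 9 in steps of one, adding 1 mM calcium for lyases and avoiding phosphate, which precipitates it. DNS detects both classes, so skip the UV plates. Use this to choose conditions, without eliminating anything.

2. Tune the disc assay with commercial pectinase first. Try five 8 mm discs in 2 mL, shaken overnight at 30 °C, avoiding veins and shuffling discs from one cabbage. Rinse over a sieve, dry and weigh what remains against matched buffer controls, including a host extract blank.

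3. Test each enzyme at 20 µg per tube in quadruplicate on two days, using 160 µg. Estimate the target band on a gel so purity doesn't decide the ranking. If your process pH is fixed, use that. Otherwise run each near its own optimum, with a control for each buffer. Enzymes this diverse can peak several pH units apart, so one shared buffer could bury a good candidate.

4. Retest the best five on real trimmings at the pH you plan to use, at three doses, singly and in lyase and hydrolase pairs, budgeting 500 µg each.

If weights remain too noisy, use DNS on the disc supernatants alongside a blind softness score. Save the viscometer for ties, where a fast viscosity drop with little sugar release identifies the endo-acting enzymes that macerate best.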